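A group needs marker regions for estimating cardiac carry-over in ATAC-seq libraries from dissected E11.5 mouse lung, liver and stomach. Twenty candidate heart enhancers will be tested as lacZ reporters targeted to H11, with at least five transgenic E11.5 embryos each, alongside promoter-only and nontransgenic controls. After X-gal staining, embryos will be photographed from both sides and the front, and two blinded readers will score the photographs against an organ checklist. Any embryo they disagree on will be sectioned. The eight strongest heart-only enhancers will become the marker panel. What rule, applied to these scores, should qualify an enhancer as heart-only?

The markers will be useful only if their signal is absent from lung, liver and stomach, so the negative scores for those organs matter most. At E11.5 the heart is prominent from outside, whereas the lung buds and stomach lie behind the body wall, limbs, heart and liver. The liver is dense and blood-rich, and substrate may penetrate deep tissue poorly. Weak internal staining can therefore escape all three photographic views, especially beside an intensely blue heart.

Five embryos and a fixed H11 site address reproducibility and position effects, while the controls reveal promoter background and endogenous galactosidase. None makes a hidden organ visible. Nor does blinding, because two readers viewing the same photographs can agree on the same false negative. Sectioning only disagreements would leave precisely those errors untouched, and choosing the strongest enhancers could favour ones whose cardiac staining obscures neighbouring activity. Native signal from such a region would later be counted as carry-over.

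A further gap separates the reporter from the intended measurement. LacZ shows whether a sequence drives transcription at H11, whereas ATAC-seq measures accessibility at its native locus. An enhancer can be open but inactive, so even a true absence of staining does not establish a clean marker.

No rule applied to the photographic scores alone can therefore qualify an enhancer. Those scores should provide a shortlist, reasonably defined as heart staining in at least four of five embryos with no reproducible staining elsewhere above controls. Two further conditions should then apply. First, lung, liver and stomach from several embryos per shortlisted enhancer must be negative when dissected out, stained with direct access to substrate and sectioned, regardless of reader agreement. Second, the native region must be strongly accessible in heart and near background in reference ATAC-seq from those three organs, preferably stage-matched single-cell data from which cardiac cells can be excluded. Reject any candidate failing either condition and take the eight strongest survivors, accepting a smaller panel if fewer pass.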